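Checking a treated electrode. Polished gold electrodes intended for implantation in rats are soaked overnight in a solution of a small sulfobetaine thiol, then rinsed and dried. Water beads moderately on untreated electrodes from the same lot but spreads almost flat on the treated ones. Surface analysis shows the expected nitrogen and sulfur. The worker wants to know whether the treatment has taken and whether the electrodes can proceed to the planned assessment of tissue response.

Complete wetting is a warning when zwitterionic chains have been grown from a hydrogel without a limit on their length. Such brushes can become micrometres thick, roughen the gel, and provoke more fibrosis than no coating. Here, however, nothing was polymerized. A small thiol forms a layer one molecule thick that follows the polished gold, so there are no chains to overgrow. Read the low contact angle and surface composition in the usual way, as evidence of successful coating, and proceed to the tissue assessment with untreated electrodes as controls.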